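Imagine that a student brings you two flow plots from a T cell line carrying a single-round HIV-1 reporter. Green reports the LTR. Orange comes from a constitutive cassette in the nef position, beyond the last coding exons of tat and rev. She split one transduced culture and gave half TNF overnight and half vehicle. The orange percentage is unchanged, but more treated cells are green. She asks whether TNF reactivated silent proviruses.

Most of you would compare the green share of orange cells, and here you would be right. Artificial latency becomes a worry when the cassette lies between the tat/rev exons, where it can drain both proteins. Hers sits downstream, at the price of Nef. Higher inocula also reduce latency, so comparisons need matched total infection, which her split culture provides. Subtract the vehicle fraction from the TNF fraction, replicate, and report reactivation. Experience with placement is mixed, and comparing tat/rev RNA with the parent is how you check any particular vector.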